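**Handout: What has been counted?**

A thick pink wall surrounds a mass of parasites in a section of bird brain. It looks like one giant, encapsulated stage of Leucocytozoon. It can instead be a blood vessel stuffed with small stages, which staining for the muscle in vessel walls helps to reveal.

In a fluorescent gel, software sizes pores by measuring the distance to the nearest bright material. A loose droplet of gel inside a pore is taken for a wall. The pore reads too small, and formulations with more droplets seem to have finer pores.

Both methods find a real boundary and assign it to the wrong thing, because form alone cannot establish identity.

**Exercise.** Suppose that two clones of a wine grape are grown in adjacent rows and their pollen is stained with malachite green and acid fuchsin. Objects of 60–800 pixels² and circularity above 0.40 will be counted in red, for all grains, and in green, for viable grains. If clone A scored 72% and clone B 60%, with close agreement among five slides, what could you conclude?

**Solution.** You could conclude only that A yields more green objects per red object. Like the capsule and the pore wall, the viable grain is being recognised by its form. Its mimic is a small fuchsin-stained blob, probably extruded cytoplasm, that accompanies viable pollen in some genotypes and appears only in green. Whereas droplets lower a measurement, blobs raise this one. If both clones were truly 60% viable, one counted blob per five viable grains in A would explain the whole gap, on all five slides.

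Inspect both clones and measure their grains and any blobs. Keep the red cutoff below the aborted grains, but move the green cutoff up to just below the smallest viable grain. Recount and overlay the results on the photographs. Every green object should now be a whole grain also counted in red. Report a difference only if it remains and manual counts of each clone support it.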